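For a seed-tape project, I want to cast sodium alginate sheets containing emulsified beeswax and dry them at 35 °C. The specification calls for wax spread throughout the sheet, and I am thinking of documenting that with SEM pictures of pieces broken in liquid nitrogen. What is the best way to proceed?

Add stained sections. Fracture SEM misses layers that optical sections show in pea protein films with candelilla wax, which makes this a risk to check in alginate.

Mix Sudan Red III into the beeswax before emulsifying. Mark the air side, then compare sections with a wax-free sheet by differential interference contrast at 200×. In bright field, a redder edge on an evenly thick section suggests wax enrichment. Inspect both surfaces by SEM as well. Pass the sheet when its color is uniform through the thickness and neither surface looks coated against the control.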